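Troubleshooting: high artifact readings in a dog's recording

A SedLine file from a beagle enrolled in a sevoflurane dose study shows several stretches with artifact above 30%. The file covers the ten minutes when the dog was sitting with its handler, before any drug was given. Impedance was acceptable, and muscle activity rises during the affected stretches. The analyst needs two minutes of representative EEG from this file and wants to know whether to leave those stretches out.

A high artifact percentage in a dog can reflect movement, an electrode fault or heavily suppressed EEG, which SedLine sometimes flags even when the animal is still. That last cause arises under deep anesthesia, where discarding flagged stretches can remove the deepest periods. Limited evidence suggests that artifact at peak suppression rises above awake levels with sevoflurane but stays below them with isoflurane and propofol, for unknown reasons. Anesthetized recordings therefore need their raw trace, suppression ratio and muscle activity reviewed even when artifact is low.

This dog was sitting up and had received no drug, so there was no anesthetic suppression to mislabel. Rising muscle activity with acceptable impedance points to ordinary movement or muscle tension, which is common in awake dogs.

Leave the stretches out as usual. Mark where each begins and ends, select two minutes of clean trace from the remainder, and note how much was removed. If too little remains, report the shorter duration and give dogs longer to settle at future sessions.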